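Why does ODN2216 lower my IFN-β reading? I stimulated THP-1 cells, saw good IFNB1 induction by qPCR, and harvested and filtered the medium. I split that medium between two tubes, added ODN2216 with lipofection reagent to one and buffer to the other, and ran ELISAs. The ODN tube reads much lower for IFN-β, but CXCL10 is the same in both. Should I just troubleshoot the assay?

Blaming the assay because CXCL10 looks normal is common, and it is risky when G-rich DNA has entered living monocytes, where CXCL10 can escape a translational shutdown that silences interferon. Your oligonucleotide, however, never met a cell. Both tubes started with the same finished protein, so translation cannot explain the difference.

Go ahead with routine troubleshooting. Spike known IFN-β into medium containing oligonucleotide alone, lipid alone, both or neither, and compare recovery. Check dilution linearity, and try another antibody pair if the interference persists.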